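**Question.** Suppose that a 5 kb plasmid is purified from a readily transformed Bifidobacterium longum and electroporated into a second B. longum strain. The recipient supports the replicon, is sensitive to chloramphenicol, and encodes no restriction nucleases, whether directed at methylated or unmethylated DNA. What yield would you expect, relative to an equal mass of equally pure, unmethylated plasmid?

**Model answer.** The yield of DNA moved between strains can depend on the modifications it brings along, because the receiving cell may treat an unfamiliar pattern as grounds for cutting. In bifidobacteria, even a same-species donor can give fewer transformants than unmethylated DNA, probably because its methyl groups attract some nucleases while failing to block others. That is why dam⁻ dcm⁻ E. coli is normally preferred to an unverified relative.

Both kinds of attack require a restriction nuclease, however, and this recipient has none. The donor's methylation therefore offers neither protection nor a target. I expect similar yields, and would electroporate the B. longum preparation as planned.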